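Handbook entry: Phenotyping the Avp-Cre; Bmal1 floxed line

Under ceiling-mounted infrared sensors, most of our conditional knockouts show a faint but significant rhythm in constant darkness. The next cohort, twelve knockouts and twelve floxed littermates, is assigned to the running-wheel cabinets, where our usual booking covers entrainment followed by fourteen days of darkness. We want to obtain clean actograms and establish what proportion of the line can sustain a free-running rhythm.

The faint rhythm was measured with motion sensors, and in this genotype it is a poor guide to running. On wheels, expect split, long-period activity at first, then arrhythmicity in most knockouts after roughly 10–20 days of darkness. Our usual booking could end before that shows.

1. Book about four weeks of darkness, so that there is enough record to score after any loss.
2. Compare genotypes on the same equipment over the same days. Otherwise an assay difference can pass for a genetic one.
3. Run a chi-square periodogram for each mouse on equal early and late windows, such as days 1–7 and 22–28. A whole-record test can reach significance on the early cycles alone.
4. Mark the loss on each actogram and report the fraction rhythmic per window, since animals fail at different times.
5. Confirm that littermates pass in those short windows and that knockouts still run enough to score. Sparse data can mimic arrhythmicity.
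6. Log motion or temperature too, ideally adding a group without wheels. Loss confined to running suggests an output defect. Loss in all readouts only in wheel cages implicates wheel access, and loss in both groups implicates time in darkness.
7. Examine the suprachiasmatic nucleus before saying its clock has stopped. Follow slice PER2::LUC in shell and core separately, cycle by cycle, because a change that is stable in vivo can be brief and local in culture. Check disagreements by cell-specific fiber photometry: subtract a 24-hour moving average, smooth, place peaks midway between upward and downward zero crossings, and take peak intervals as periods.

The evidence is limited, laboratories report mixed results, and wheels have not been shown to cause the loss. Use steps 3 and 6 to check the pattern in our colony.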